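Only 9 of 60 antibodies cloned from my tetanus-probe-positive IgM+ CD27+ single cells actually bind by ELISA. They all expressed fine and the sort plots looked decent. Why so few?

Most likely you lost avidity, assuming you expressed them as IgG. IgM memory receptors are often weak binders that capture multimeric probe on the cell but fail as bivalent antibodies. I would work through three possibilities:

1. The affinity is too low for your ELISA. Retest from 50 µg/ml, alone and preclustered with anti-human Fc, alongside an irrelevant antibody. Re-express a few as IgM if the result is unclear.
2. The cells bound another part of the probe. Streptavidin and fluorophore binders give convincing plots, so test against those components and an unrelated protein. Next time, sort cells positive for tetanus in two colours and negative for a decoy probe.
3. The ELISA presents different epitopes. Use the same antigen preparation as in the sort, captured through biotin if possible, since direct coating can distort it.

The quickest discriminator is to test a dozen negatives on beads carrying either the complete probe or the probe without tetanus. Check your nine positives for polyreactivity as well.

For the next sort, include a control blocked with excess unlabelled toxoid and record index data. If you simply need good binders, sort IgG memory cells, ideally two to four weeks after a booster.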